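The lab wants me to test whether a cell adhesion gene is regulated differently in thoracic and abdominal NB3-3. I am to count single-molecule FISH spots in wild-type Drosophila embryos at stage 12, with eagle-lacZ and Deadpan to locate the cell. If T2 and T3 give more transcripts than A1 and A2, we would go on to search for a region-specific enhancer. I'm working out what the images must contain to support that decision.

Each spot count will come from a cell that I have named, and the cells on offer depend on the segment. Ubx and abd-A exclude one Eagle-positive neuroblast from the abdomen, leaving four per hemisegment where the thorax has five. That extra thoracic cell sits at row three, column three, exactly where I would find NB3-3 in the abdomen. The real thoracic NB3-3 is one place more lateral.

If I choose by location, a gene expressed more strongly in the extra cell will appear to be upregulated in thoracic NB3-3. We could then hunt for an enhancer to explain a difference that NB3-3 doesn't have. The reporter won't warn me, since it marks both cells.

My images therefore need Msh as well. Among the Eagle-positive neuroblasts, I'll rule out the rear pair, NB6-4 and NB7-3, and outline the one remaining cell without Msh. In T2 and T3, the Msh-positive extra cell should be directly medial to my outline, with NB2-4, also Msh-positive, on the lateral side. I'll base the enhancer decision on transcripts within those Msh-negative outlines.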